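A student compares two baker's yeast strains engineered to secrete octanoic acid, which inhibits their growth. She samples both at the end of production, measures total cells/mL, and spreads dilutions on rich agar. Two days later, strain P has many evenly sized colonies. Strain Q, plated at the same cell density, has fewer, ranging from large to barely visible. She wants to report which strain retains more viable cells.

**1. Can she conclude that P survives better?**

She cannot yet. Her count is the eventual count multiplied by the share now visible, and product injury can make that share differ between similar strains. Q's mixed sizes hint that more colonies are coming. It could finish well ahead, although it could also be both slow and mostly dead.

**2. What should she do next?**

She should mark existing colonies, keep the agar from drying, and score new ones daily for at least five days, with blank plates as contamination checks. She can stop when neither strain has added any for two days running. Five days is only a loosely supported guide from bacteria, so her yeast may need longer.

**3. Which numbers belong in her report?**

Using plates with 30–300 colonies at the plateau, she calculates CFU/mL = colonies / (mL plated × fractional dilution). Dividing by total cells/mL gives the culturable fraction, which answers her question. Days to plateau go in a separate column, because they describe how quickly the survivors recover.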